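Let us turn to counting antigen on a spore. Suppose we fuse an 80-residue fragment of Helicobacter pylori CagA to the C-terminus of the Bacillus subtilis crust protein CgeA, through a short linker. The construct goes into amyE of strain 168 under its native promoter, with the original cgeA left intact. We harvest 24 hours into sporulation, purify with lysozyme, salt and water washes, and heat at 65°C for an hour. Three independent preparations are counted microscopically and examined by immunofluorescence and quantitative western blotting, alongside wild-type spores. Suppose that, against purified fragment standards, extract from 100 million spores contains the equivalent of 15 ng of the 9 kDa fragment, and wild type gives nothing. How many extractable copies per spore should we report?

We can do the conversion first. Dividing 15 ng by 9,000 g/mol gives 1.7 pmol, or about 10¹² molecules, spread over 10⁸ spores. We use 9 kDa because the signal is expressed as fragment equivalents, and each fusion carries one fragment.

Would that many fit? A spore has roughly 3 square micrometres of surface, leaving about 300 square nanometres per copy, against a footprint of perhaps 10 to 20. Space does not run out, even with native CgeA competing for sites.

Could the fusion disturb the coat, so that material is lost during purification? We are adding a small peptide to an outermost protein while retaining the normal gene, and lysozyme resistance depends mainly on the layers beneath. A serious defect is unlikely and should show as phase-dark spores or poor recovery. Since we count and extract the purified spores, any earlier loss would not invalidate their measured load.

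We should also ask whether the small standard blots like the larger fusion. It could pass through the membrane more readily, inflating our estimate. With a suitable membrane and signals within the standard curve, that should be a modest error, roughly twofold at worst, which limits precision without changing the order of magnitude.

We should report about 1 × 10⁴ extractable copies per spore, with the spread across the three preparations. This is a population average that excludes any fusion left cross-linked in the coat, while immunofluorescence separately tells us whether the antigen is accessible.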